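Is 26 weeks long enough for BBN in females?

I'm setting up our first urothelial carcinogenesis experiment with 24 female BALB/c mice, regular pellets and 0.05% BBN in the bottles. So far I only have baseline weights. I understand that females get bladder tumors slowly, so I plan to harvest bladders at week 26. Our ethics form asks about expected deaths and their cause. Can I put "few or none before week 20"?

No. That expectation suits C57BL/6 females. In yours, allow for losing something like a third early. I would write: "Weight loss and deaths before week 20 are anticipated, most likely from invasive urothelial carcinoma of the renal pelvis or ureter, subject to necropsy."

By 17–20 weeks, close to nine tenths of the mice you can evaluate may have that cancer, while a fifth at most are likely to have it in the bladder. Harvesting bladders alone would leave most of the illness unexplained.

Schedule the harvest for about week 17. Begin checking weight, water intake, hunching and bloody urine in month one, with clear euthanasia criteria, because invasion can start by month two. From every mouse, even one found dead, take the bladder plus both kidneys and complete ureters. Have normal-looking pelves and ureters cut too, and report the sites separately.

Name your pellets in the protocol, since switching feeds can change the tumor site. These figures come from a narrow evidence base, so pilot them locally. If you specifically need bladder tumors, use C57BL/6 males.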